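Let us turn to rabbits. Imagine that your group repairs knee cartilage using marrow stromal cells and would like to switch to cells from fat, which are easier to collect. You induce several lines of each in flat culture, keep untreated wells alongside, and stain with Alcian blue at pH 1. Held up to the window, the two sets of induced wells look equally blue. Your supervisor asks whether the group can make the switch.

Find out where the blue is before you answer, and count only what lies outside the cells. Cartilage is built from deposited matrix, yet a carpet of internally stained cells can look just as blue. Extracting the dye mixes the two together. Dividing by cell number leaves them mixed, and untreated wells cannot correct for staining that induction brings on.

So code your wells and use the 10× and 20× objectives, pairing brightfield with phase contrast. Does the colour end where each cell ends, or spread between cells? Mark fields as unstained, intracellular, extracellular or mixed, and withhold judgement on clumps unless their edges reveal matrix. Work out the share of fields with matrix, subtract the untreated share, and advance only lines that come out reproducibly above zero.

I should warn you that this score is unvalidated, and the idea comes from limited observations in horses. Your fat-derived cells may be perfectly good. Grow your choices, ideally with one reject, for 28 days in 3D, and let safranin O and type II collagen settle it.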